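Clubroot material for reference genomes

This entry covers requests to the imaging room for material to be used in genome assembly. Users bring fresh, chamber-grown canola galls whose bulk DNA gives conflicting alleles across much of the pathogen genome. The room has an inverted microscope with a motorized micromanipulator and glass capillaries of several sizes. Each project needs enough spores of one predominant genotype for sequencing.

1. Digest the galls with cellulase and pectolyase, and fit a capillary wide enough for whole host cells. Lone spores rarely infect, however precisely they are picked.
2. Lift one intact, undivided, spore-filled cell. Its thousands of spores usually establish a nearly pure isolate.
3. Move it through clean drops until no free spores remain, because hitchhikers may add genotypes.
4. Release its spores with beads and grow them on susceptible seedlings for five weeks to obtain enough material.
5. Sequence to at least 40×, since purity is not guaranteed. Re-isolate if mixed calls exceed about 1% of called SNPs.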